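Dear student,

It is easy to write off a new RNA polymerase when it makes little RNA in the standard buffer. But that mildly alkaline recipe was developed for the familiar T7 enzyme, and some newcomers flourish only in mild acid. An inherited default can thus decide a contest that looks perfectly even. I thought of this on reading your plan.

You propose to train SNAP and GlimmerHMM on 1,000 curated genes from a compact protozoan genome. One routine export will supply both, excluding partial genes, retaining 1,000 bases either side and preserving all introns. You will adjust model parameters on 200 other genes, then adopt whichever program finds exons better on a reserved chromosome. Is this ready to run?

Your two contestants also share a value chosen by custom, and whichever is less comfortable there will seem worse than it is. Read flank length for pH, and SNAP for the overlooked enzyme. Its exon scores can drop about ten points as flanks grow from 250 to 1,000 bases, while GlimmerHMM's stay flat or edge upward. We don't know the mechanism, or how widely this holds, but you could adopt the wrong program.

Please add one stage first. Flanks can matter as much as quadrupling your training genes, and each finder needs its own choice. Train both on the same genes at 250, 500 and 1,000 bases, and select their lengths on your 200 tuning genes. Keep separate exports if they disagree, then adjust the finer parameters and score the reserved chromosome once.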